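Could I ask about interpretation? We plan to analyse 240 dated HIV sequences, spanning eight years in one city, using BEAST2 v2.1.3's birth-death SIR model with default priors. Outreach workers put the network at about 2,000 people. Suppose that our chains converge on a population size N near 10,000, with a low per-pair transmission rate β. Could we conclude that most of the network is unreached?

Your claim requires separating two numbers that act together. Early growth follows βN, and quantities tied in this way can hide each other's errors, however well the chains converge.

With your settings, N can come out roughly fivefold high and β roughly tenfold low, for reasons still unknown. That alone could create your 8,000 unreached people. Findings differ between labs, so test it on your design.

Re-estimate both by approximate Bayesian computation, using a tree-shape kernel to compare simulated trees with your time-scaled tree. This tends to do much better for N and β, though BEAST2 remains preferable for removal and sampling rates. Then simulate 240-sequence alignments with N set to 2,000 and feed them to both pipelines. If BEAST2 returns about 10,000 there too, don't cite its estimate as evidence of a hidden population.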